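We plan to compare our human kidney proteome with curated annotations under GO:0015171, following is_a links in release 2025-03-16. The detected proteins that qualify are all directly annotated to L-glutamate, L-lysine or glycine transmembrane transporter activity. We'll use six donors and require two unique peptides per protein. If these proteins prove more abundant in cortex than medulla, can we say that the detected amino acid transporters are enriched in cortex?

Your class is drawn from a hierarchy, and a misplaced term can give correctly annotated proteins a false broader label. In this release, that happens to glutamate-gated ion channels, GO:0004970, which appear under amino acid transporters despite conducting inorganic ions.

For that to mislead you, a term that doesn't fit the class must contribute proteins. All three of yours describe an amino acid crossing a membrane, including the glutamate term, which concerns carrying glutamate and is distinct from being gated by it.

So yes, that result would support your statement about the detected transporters. There is nothing to prune. Use the list as it stands and compare cortex with medulla within each donor.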